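When does a second test add almost nothing? On a Western blot, antibodies from different suppliers can highlight the same wrong band, probably because they recognise overlapping regions and cross-react alike. Verified depletion of the protein is needed to show which band belongs to it.

Agreement can also conceal something. Antibodies against a long repeat protein and its tag can both leave mouse sections blank, possibly because its shape hides it, although denatured extracts reveal it. Each pair of tests has a common way to fail.

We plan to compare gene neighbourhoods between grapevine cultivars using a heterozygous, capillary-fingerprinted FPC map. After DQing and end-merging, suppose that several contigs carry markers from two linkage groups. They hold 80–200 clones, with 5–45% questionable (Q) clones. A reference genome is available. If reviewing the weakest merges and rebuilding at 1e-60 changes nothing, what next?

Both attempts consult the measurement that made the joins. Strong band sharing between unrelated regions can satisfy every cutoff, as a cross-reacting protein satisfies several antibodies. We might then report an assembly error as a rearrangement. Sequence, like depletion or extraction, provides a separate route to the answer.

Chimeras can form in the stringent initial build and keep their Q clones through DQing. Rank the contigs by Q fraction, beginning above about 20%. Because experience varies among laboratories, also sample low-Q contigs at random to see whether the ranking helps.

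Align repeat-masked BAC ends to the reference. Where just one clone disagrees, remove it or correct its marker. Where at least two anchor to each of two chromosomes, split manually and confirm that each piece maps to one region.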